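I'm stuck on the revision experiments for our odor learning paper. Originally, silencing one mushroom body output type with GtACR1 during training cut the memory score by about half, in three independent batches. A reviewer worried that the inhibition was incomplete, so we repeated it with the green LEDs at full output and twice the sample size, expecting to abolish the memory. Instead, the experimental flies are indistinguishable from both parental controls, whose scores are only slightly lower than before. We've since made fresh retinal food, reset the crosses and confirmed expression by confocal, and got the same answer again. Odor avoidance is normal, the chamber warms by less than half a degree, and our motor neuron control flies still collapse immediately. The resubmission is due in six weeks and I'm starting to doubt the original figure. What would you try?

I'd go back to the original light intensity. A real silencing phenotype can disappear in brighter light, though the mechanism is uncertain. Driving GtACR1 hard can load neurons with chloride or trigger axonal spikes and release. It could also engage circuit feedback or recruit weakly expressing cells with opposing effects. Collapsing motor controls exclude none of these.

1. Run original, intermediate and full intensity, plus one dimmer setting, side by side, blinded, with both parental controls and measured irradiance at each. Keep pulse timing fixed, check locomotion and test the genotype-by-intensity interaction. If the deficit returns in dimmer light, your figure is supported at those intensities.
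2. Start crosses now for Shibire-ts, warming only during training, ideally with a second driver too. This addresses the reviewer independently of light and chloride.
3. If available, record or image the neuron's odor responses at original and full intensity.

If the original setting also fails, compare stocks, odor batches and light timing, and let Shibire decide whether the claim stays. Report every intensity, including full power, either way.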